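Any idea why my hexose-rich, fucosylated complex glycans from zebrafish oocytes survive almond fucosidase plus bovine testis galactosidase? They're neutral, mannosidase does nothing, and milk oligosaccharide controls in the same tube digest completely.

The likeliest explanation is Lewis x antennae capped with an extra beta1-4 galactose, which zebrafish are known to make. This Galβ1-4Gal cap resists the testis enzyme despite its linkage and also keeps almond fucosidase from working, so these glycans may well have terminal galactose. Ordinary milk standards lack the cap, so they would digest normally.

I'd give about 10 pmol of glycan Streptococcus pneumoniae beta1-4 galactosidase overnight at 37 °C in its recommended buffer. It isn't certain to cleave the cap, so test it on a known Galβ1-4Gal glycan before trusting a negative. Then add almond fucosidase, and finally galactosidase again, heat-inactivating and checking an aliquot between steps. Sequential loss of hexose, fucose and hexose from each antenna would support this explanation. Keep an undigested aliquot and a glucose ladder in the run, since fucose shifts are smaller than galactose shifts.

If the first step does nothing, test for an alpha-linked cap with coffee bean alpha-galactosidase, which you can run in parallel to save a day. Core fucose also survives almond enzyme, but wouldn't explain the resistant hexoses.

MS/MS is the quickest independent check, though it won't establish linkage. Look for an antenna fragment containing two hexoses, one HexNAc and one fucose, at m/z 674 when protonated and underivatized. Fucose can migrate in those ions, so confirm with permethylated material if the assignment depends on it.

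Should both galactosidases fail, have a lab equipped for hydrofluoric acid remove the antenna fucose with cold aqueous HF, then repeat the digests. Anything still resistant stays unresolved until you compare it with authentic standards or use methylation analysis and NMR.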